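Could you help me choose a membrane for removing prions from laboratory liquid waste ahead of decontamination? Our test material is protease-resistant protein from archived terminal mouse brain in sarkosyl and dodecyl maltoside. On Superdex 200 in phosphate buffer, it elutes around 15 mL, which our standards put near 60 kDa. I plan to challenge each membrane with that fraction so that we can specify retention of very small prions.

Size that fraction independently first, or you may credit a membrane with retaining small prions when it caught large ones. Prions seemingly adhere to the resin until micelles release them near BSA, and micelles can mislead light scattering too. Terminal-brain particles are mostly hundreds of kilodaltons to megadaltons, whereas early or freshly amplified preparations can be mainly small.

Labs report differing results, so check yours. Run load and fraction on density-matched iodixanol velocity gradients, with and without detergent, beside monomer and size standards. Small oligomers stay near the top. Base your specification on the sedimentation bound.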